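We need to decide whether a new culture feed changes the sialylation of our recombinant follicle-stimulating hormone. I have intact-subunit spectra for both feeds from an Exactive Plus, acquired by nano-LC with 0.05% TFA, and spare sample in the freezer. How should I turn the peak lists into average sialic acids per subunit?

Normally you would apply in-source dissociation and average the assigned peaks, but TFA adducts can survive even 100 V and masquerade as glycoforms, biasing that average. Reacquire with All Ion Fragmentation at 10 eV, which should leave a few percent. If separation permits, also swap all TFA for 0.05% difluoroacetic acid, since blends still form adducts. Evidence is limited, so confirm with on/off runs that +113.993 Da satellites shrink without extra sialic acid loss (291.095 Da). Then calculate Σ(intensity × proposed sialic acid count)/Σ(intensity) for each feed.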